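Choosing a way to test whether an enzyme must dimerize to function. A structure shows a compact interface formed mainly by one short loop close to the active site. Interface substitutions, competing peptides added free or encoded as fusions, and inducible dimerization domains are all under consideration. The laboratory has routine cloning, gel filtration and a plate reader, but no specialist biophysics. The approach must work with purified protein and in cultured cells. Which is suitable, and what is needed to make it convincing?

Use interface substitutions, which work in both settings with your equipment. The main risk is damaging the nearby active site directly.

1. Make three to five substitutions at residues facing the partner subunit, plus a surface control outside the interface.
2. Compare gel filtration and activity across protein concentrations. Specific activity that recovers as concentration rises strongly supports a dimer requirement.
3. Check folding by dye-based thermal shift, borrowing a qPCR machine.
4. In cells, match expression, deplete endogenous enzyme and test association by co-immunoprecipitation.
5. Rescue a weakened mutant with inducible FKBP/FRB dimerization, including drug-free and unfused controls. Rescue is your best evidence that the active site is intact.

Competing peptides are a fallback if every substitution disrupts folding, but short loops often bind weakly and could obstruct substrate directly. If you fuse one to the enzyme, use a scrambled control and check that it matches unfused activity, because tethering can keep a point-mutant peptide concentrated enough to inhibit.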